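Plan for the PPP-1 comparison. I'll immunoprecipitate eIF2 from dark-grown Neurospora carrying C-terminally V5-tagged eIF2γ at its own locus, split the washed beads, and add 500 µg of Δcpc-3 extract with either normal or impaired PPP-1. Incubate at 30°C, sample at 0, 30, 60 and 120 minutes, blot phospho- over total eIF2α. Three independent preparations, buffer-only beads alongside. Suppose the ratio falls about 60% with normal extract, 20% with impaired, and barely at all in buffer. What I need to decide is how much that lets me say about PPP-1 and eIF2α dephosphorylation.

Let's line up what differs between the tubes. The substrate comes from one split preparation, so its tag, starting phosphorylation and bound proteins are shared. Any copurifying phosphatase does little by itself, as the buffer beads show. Both extracts lack CPC-3, so differing rephosphorylation by that kinase cannot explain the gap.

The extracts do bring their own, essentially unphosphorylated eIF2α, which the buffer lacks. Could that lower our ratio by enlarging the denominator? If we blot the whole mixture and take time zero after mixing, it is a constant contribution that cancels within each time course. If we recover and wash the beads, most of it leaves. To mimic a 60% fall, total eIF2α would have to rise 2.5-fold during incubation, which is unlikely and would be obvious on the blot. Steady total bands would also argue against proteolysis.

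The other difference is that a strain with impaired PPP-1 may have altered levels of other phosphatases or regulators. That wouldn't undo the dependence on PPP-1, but it leaves room for an indirect contribution.

We can therefore conclude that normal PPP-1 function is needed for efficient eIF2α dephosphorylation in these extracts, independently of CPC-3. Assuming first-order loss, 40% versus 80% remaining means roughly a fourfold rate difference, which we can check against the intermediate points. The residual 20% loss could reflect remaining PPP-1 activity or another phosphatase. Direct action by PPP-1 is the likeliest explanation, though demonstrating it would take purified enzyme and substrate.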